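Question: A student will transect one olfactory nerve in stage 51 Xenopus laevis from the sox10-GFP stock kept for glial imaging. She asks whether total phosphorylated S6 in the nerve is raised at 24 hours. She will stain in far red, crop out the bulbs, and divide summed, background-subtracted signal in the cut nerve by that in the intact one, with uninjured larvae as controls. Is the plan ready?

Model answer: Bulb neurons stain regardless of injury, but cropping removes them. A cell-type reporter can also mislead, if it selects the cells measured and misses most of its supposed targets. Here sox10-GFP, even enhanced, can label only a few unidentified round surface cells, while vimentin reveals about 300 fusiform wrapping cells. This is unexplained and varies between labs, so check both before attributing anything to glia.

Her ratio, however, sums the entire nerve, and would be identical whether every cell or none were green. She should proceed unchanged, expecting about 1 in controls and a variable, severalfold rise after transection.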